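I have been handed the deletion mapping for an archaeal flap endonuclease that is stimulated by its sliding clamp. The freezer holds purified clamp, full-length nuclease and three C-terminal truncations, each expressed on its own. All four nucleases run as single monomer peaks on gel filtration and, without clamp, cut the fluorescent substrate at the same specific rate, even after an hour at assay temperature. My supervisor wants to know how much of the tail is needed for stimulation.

My first thought is to mix what is in the freezer. Could that give me a false negative?

It could if the nuclease needed its partner to cover an aggregation-prone surface from the moment it was made. A truncation expressed alone can then be inactive beyond recovery, although it still binds its partner and the full-length enzyme reconstitutes well. In that situation I would have to co-express each truncation with the clamp.

But these truncations are monomeric, and on their own they cut as fast as full length, even after sitting at assay temperature. Each has therefore reached a working fold and kept it without help. There is no damage for co-expression to prevent, so I will go ahead and mix.

1. I will measure all the stocks on a calibrated gel, so that I compare equal molar amounts of nuclease.
2. I will preincubate each nuclease with a series of clamp concentrations, starting at zero, keeping buffer, substrate and temperature constant.
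3. I will take initial rates in replicate and raise the clamp until they plateau. A single concentration could make weak binding look like a complete loss of stimulation.
4. I will run substrate alone and the highest clamp concentration alone, to catch spontaneous breakdown and contaminating nuclease.
5. I will calculate fold stimulation as the plateau rate divided by the rate without clamp, and compare each truncation with full length. If a curve never levels off, I will report a lower bound.
6. I will measure substrate kinetics at saturating clamp for the constructs that respond.

An unchanged curve will mean that the deleted stretch is dispensable in vitro. The same plateau reached at higher clamp concentrations will point to weaker binding. If stimulation disappears while basal cutting remains, I can report that the stretch is needed for stimulation over the range tested.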